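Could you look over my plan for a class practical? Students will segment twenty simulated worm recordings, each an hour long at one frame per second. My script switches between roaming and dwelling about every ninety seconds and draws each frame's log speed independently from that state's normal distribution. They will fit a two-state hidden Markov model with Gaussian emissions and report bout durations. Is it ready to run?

Yes, once we settle one question. You are imposing a distribution's shape while leaving the state sequence free, and when an imposed shape is wrong, the free part of a fit bends to cover the error. With real worms, even log speeds contain more extreme values than a Gaussian allows. The model explains these by switching state, and long bouts crumble.

That requires a mismatch between the assumed distribution and the actual one. Your script draws from exactly the family being fitted, so extreme values will arrive as rarely as the model expects and will be weighed correctly.

Keep the Gaussian emissions. Have the students start the two states at different speeds, fit means, variances and transition rates as usual, and read off the durations.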